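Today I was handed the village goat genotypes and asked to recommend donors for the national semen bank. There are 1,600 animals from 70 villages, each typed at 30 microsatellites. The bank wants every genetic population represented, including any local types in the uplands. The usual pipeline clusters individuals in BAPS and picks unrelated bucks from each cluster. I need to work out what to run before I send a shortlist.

A rushed shortlist could omit a small upland population because BAPS had folded it into a similar, larger one. Allowing 20 clusters sounds generous, but that number also limits how finely the search first splits my goats. Repeating it could just repeat the omission.

I need a yardstick, so I will cluster whole villages first and note the best log marginal likelihood. That solution is one possible arrangement of the same goats. With loci and model held constant, any individual run scoring less has certainly fallen short.

Then I will run replicates with ceilings of 100, 300, 500 and 800, going on until I match or beat the villages and gain nothing further. Those ceilings are only lightly tested suggestions. If I can start from the village partition, I will try that too and compare memberships.

Heavy trading between villages would weaken my yardstick, leaving me reliant on the higher ceilings. I will choose bucks from the top-scoring partition, treating it as the best found so far, after checking that its small clusters are more than one sire's offspring.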